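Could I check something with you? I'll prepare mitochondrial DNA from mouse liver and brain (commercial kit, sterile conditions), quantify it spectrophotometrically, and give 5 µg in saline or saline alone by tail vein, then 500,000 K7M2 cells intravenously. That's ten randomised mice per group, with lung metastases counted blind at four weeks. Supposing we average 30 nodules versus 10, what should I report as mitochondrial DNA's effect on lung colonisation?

I first wonder what the kit, tubes and saline add, since sterile does not mean endotoxin-free, and endotoxin can promote lung seeding. But the source is healthy mouse tissue rather than bacteria. Clean reagents should contribute only traces, whereas experimental promotion of metastasis typically uses roughly microgram doses. That makes endotoxin an unlikely explanation for a tripling, and a Limulus assay can confirm it. Residual ethanol and buffer should be negligible after drying and dilution, and the injection itself is matched.

Next I consider what extraction carries along. Absorbance counts nuclear DNA and RNA too, so 5 µg is a nominal dose, and handling can shear or oxidise the DNA. Mitochondrial enrichment makes mitochondrial DNA a reasonable candidate for the activity, but a saline comparison cannot show that other DNA would be inactive.

I would report that the mitochondrial DNA preparation increased lung colonisation by K7M2 cells about threefold relative to saline, from 10 to 30 nodules per mouse at four weeks, with ten mice per group and a confidence interval. That treatment effect stands. To go further and claim an effect specific to mitochondrial DNA, I would add DNase-digested and nuclear DNA arms.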